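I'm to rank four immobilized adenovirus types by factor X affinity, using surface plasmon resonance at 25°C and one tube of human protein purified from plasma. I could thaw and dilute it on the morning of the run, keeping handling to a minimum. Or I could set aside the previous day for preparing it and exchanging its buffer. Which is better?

The quick route trusts one tube to contain only what's on its label. But minor passengers in a reagent can act on some samples and masquerade as biology. In sugar analysis, a fucose-removing enzyme can make fucose-free chains seem to contain fucose, probably through a contaminating enzyme.

My likely passenger is the protease factor Xa. It reportedly disturbs measurements on some adenovirus types while sparing others, perhaps by cutting capsids. Even with one stock, my ranking could be wrong, and I can't say which way.

I'll take the extra day, but dialysis alone would retain Xa. First I'll inactivate it covalently with 125 µM GGACK for 30 minutes on ice. Then I'll dialyze at 4°C, remeasure the protein, and use that preparation for all four types.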